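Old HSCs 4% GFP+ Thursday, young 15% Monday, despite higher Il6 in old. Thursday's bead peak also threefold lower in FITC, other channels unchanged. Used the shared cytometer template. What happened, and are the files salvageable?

Most likely someone lowered the FITC voltage or gain in the shared template, so 4% versus 15% isn't interpretable yet. Compare the settings in both days' FCS headers. If they match, ask the core about a swapped filter or detector fault.

The files are probably salvageable if only gain changed and the beads were the same lot. Multiply Thursday's uncompensated, linear FITC values by the Monday/Thursday bead ratio, redo compensation with matching controls, and apply one gate. Check that the negative populations line up. If dim cells sank into noise or the filter changed, you'll need a rerun.

Either way, age is confounded with day. Confirm with young and old together, using a reporter-negative control and your own template with bead targets. If old stays lower, NF-κB signaling could still be higher, since weak activity may go undetected and activated old HSCs may differentiate out of the gate. Judge signaling by Il6 and phospho-p65, check GFP induction with LPS plus Pam3CSK4, and compare GFP+ and GFP− replating at both ages.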